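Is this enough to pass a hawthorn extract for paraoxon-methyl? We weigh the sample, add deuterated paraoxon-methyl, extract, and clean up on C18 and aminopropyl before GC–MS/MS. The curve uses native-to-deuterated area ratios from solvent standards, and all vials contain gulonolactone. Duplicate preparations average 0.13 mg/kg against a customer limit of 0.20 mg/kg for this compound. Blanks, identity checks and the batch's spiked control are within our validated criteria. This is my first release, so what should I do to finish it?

Yes, you can finish this in the normal way and report 0.13 mg/kg.

There is a similar setup in which I would hold the lot. When herbal extracts are quantified against solvent standards without compensation for matrix, paraoxon-methyl and fenchlorphos oxon can come out at about half their real concentration. Putting gulonolactone in both does not ensure equal response, and its combination with matrix may even cause the suppression. The evidence is limited, but it justifies requantifying uncompensated readings above roughly half the limit.

Your deuterated paraoxon-methyl removes that source of bias. It goes through extraction with the native compound, enters the inlet with it and elutes at nearly the same time. If both signals fall by half, their ratio stays the same, and that ratio is what you calibrate on.

That leaves the ordinary review.

1. Confirm that the worksheet has the correct sample mass and internal standard amount, and that the sample ratios lie within the calibration range.
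2. Check the arithmetic. For a curve of area ratio against native-to-labelled amount ratio, subtract the intercept from the sample's area ratio and divide by the slope. Multiply by the micrograms of label added and divide by the grams of sample to get mg/kg.
3. Check the integration of both peaks, and make sure the labelled peak meets your method's minimum response.
4. File the passing blanks, retention times, ion ratios and spiked control with the duplicate results.
5. Compare 0.13 with 0.20 mg/kg under your usual decision rule, including uncertainty if the customer requires it, and submit the result for signature.

Do not double the value or divide it by an absolute recovery, because the label has already made that correction. Nothing you describe calls for removing the protectant or repeating the analysis.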